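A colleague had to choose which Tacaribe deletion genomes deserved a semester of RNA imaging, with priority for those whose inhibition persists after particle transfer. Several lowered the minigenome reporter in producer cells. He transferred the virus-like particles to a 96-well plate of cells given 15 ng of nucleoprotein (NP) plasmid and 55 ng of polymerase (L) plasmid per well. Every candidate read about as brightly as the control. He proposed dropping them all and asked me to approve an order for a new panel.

I advised holding the order, because this plate cannot tell inactive candidates from useful ones. In this system, extra NP and L in targets can raise the signal while largely hiding interference, even when less minigenome has been packaged. The likely reason is that the genomes no longer compete for scarce proteins, although a signal plateau or secondary spread could contribute. His doses also only look small. Per area, they are roughly six to seven times as much as 25 ng and 100 ng in a 12-well plate.

The shortlist should rest on untransfected targets, and I suggested this repeat.

1. Adjust producer minigenome for a strong signal and titrate NP and L until halving both clearly reduces it.
2. Check that the minigenome is close to natural segment length, or longer candidates may be rejected unfairly.
3. Leave the main target plate free of plasmids. Use nanoluciferase in a minigenome that also encodes glycoprotein and matrix protein, transfer at 72 hours, and read after another 72.
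4. Put an equal portion of every supernatant on a companion plate given NP and L. On each plate, divide each candidate's signal by that of the control without a deletion genome.
5. Require the plasmid-free control to stand well above background from no-L producers and to decline on dilution. If helpers prove unavoidable, scale them by area, titrate them, and repeat the dilutions before rejecting anything.
6. Measure both RNAs in the released particles. Lower target signal may mean poorer delivery, ongoing competition or both, and telling these apart takes a comparison with equal minigenome input.

He should advance candidates whose ratios are reproducibly below one in untransfected cells, even if they look inactive with helpers. The evidence on masking is narrow and does not establish a safe lower dose, so simply using less plasmid would not settle the choice.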